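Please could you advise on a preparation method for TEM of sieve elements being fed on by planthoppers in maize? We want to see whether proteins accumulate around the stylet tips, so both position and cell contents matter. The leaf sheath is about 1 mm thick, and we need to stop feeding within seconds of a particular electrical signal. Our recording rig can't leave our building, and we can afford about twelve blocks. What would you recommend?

I'd freeze the feeding site on the rig, then freeze substitute and embed in resin. Chemical fixation is too slow, and cutting live phloem can itself cause protein plugging. Expect ice damage at phloem depth, so this should show protein masses better than fine structure.

1. Expose the sheath on both sides. At the signal, disconnect the input and immerse or flood the site with nitrogen-cooled propane or isopentane, with extraction and no ignition sources. Otherwise, use nitrogen slush. A direct stream can dislodge the insect and pull out its stylets, so try flooding the opposite face. This suits aphids on thin leaves, but a 1 mm sheath may freeze through too slowly, so check stylet retention and ice damage in the pilot.
2. Trim under liquid nitrogen and transport in a dry shipper.
3. Substitute in acetone with 2% osmium tetroxide at minus 85 °C for three days, then warm over a day. For immunogold, use 0.2% glutaraldehyde and 0.1% uranyl acetate, followed by HM20.
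4. Infiltrate osmicated samples with Spurr's resin over four to five days.
5. Follow the salivary sheath in 1 µm sections, switching to serial 70 nm sections before the tips.

Use two blocks as a pilot, seven for feeding sites and three for unfed controls. Freeze at least three times the feeding sites you need, since many may lose their stylets and storage costs little.

If the pilot shows unacceptable ice damage, sever the stylets at the signal by microcautery and fix in 2.5% glutaraldehyde before excising, accepting possible wound artefacts. High pressure freezing needs slices of about 200 µm, which would sacrifice your timing.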